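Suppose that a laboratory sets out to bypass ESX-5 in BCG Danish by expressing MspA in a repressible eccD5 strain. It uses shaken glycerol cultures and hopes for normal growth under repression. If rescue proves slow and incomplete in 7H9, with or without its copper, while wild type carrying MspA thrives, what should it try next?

One ingredient has been withdrawn from a mixture bathing unusually permeable, impaired cells. When two ingredients can each block growth, removing either alone achieves little, and the whole mixture is easily acquitted.

The second candidate here is zinc. In the corresponding M. tuberculosis strain, 7H9's zinc inhibits growth independently of copper, probably through porin-mediated entry and poor detoxification. Wild type with MspA escapes. BCG may behave likewise, in which case a working bypass would be abandoned.

The next experiment therefore uses a base prepared without copper, zinc or iron, and without albumin or Tween. Return the metals singly to separate cultures: about 4 µM copper, 3.5 µM zinc, or 40 mg/L ferric ammonium citrate. Include unrepressed porin and empty-vector strains, since sensitivity need not await repression. If the suspicion is right, the lag should vanish in the base, return with copper or zinc, and stay absent with iron.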